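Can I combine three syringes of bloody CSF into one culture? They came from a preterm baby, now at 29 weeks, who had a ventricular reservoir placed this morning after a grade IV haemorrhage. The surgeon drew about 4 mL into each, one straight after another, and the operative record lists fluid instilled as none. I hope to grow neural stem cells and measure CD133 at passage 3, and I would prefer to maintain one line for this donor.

The entry that matters is that nothing was instilled. All three syringes hold undiluted haemorrhagic CSF from one sitting, so go ahead and combine them.

Keeping fractions apart matters during endoscopic lavage, when the ventricles are flushed with Ringer's solution. Those washings give cultures much poorer in CD133-positive cells than the fluid drawn beforehand, so adding them would probably lower purity. Your donor had no washout, and splitting the sample would just give you three smaller cultures to look after.

Pool the fluid promptly and pellet it for 10 minutes at 370 × g. You can leave the erythrocytes in. Plate on poly-L-ornithine/laminin in neural stem cell medium containing EGF and FGF2 at 20 ng/mL each, LIF at 10 ng/mL and heparin at 2 µg/mL. Feed after one or two days, when you should look for small aggregates among the red cells.

Donors vary widely, so confirm what has grown at passage 3. Alongside CD133, check that CD45 is absent and that most cells express SOX2 and nestin.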